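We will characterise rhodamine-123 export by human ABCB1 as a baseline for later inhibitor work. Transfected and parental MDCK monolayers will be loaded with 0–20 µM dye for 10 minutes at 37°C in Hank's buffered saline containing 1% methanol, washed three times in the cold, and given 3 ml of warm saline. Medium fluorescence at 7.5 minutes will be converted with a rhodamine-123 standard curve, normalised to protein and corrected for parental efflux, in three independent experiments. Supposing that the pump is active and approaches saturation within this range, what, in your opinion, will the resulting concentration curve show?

I expect a rising curve that bends towards a plateau, approximately a rectangular hyperbola. Parental-corrected efflux should increase almost in proportion to loading concentration at the low end, then gain progressively less as the concentration approaches 20 µM.

The shape follows from the limited number of pumps. With little dye in the cells, most transporters are unoccupied and extra substrate gives extra export. As occupancy rises, turnover becomes limiting. Subtracting parental efflux approximately removes passive leakage and endogenous transport, leaving the saturable contribution of human ABCB1.

Rhodamine-123 is a methyl ester, so it is reasonable to ask whether esterases could turn it into rhodamine-110 during the assay. To reshape the curve, they would have to hydrolyse a large share of the dye in only 17.5 minutes of warm incubation. Unlike acetoxymethyl ester probes, which are designed for rapid cleavage, rhodamine-123 is a fairly resistant aromatic ester and should remain largely intact over that time. Both lines also share the same esterase background. Hydrolysis should therefore have little effect, and the rhodamine-123 standard curve is appropriate.

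Fit the data from each experiment to a Michaelis–Menten equation and report the apparent maximum efflux, in pmol per mg protein per minute, together with the half-saturating concentration. The latter is an apparent Km expressed as loading concentration, since the pump encounters dye within the cell. A loading concentration at or below that value will suit the later inhibitor comparisons.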